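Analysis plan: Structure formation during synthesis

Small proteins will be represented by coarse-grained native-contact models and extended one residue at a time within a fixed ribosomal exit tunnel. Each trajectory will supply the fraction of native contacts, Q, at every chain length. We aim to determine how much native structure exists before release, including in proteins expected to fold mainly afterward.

Before production, we will compare each candidate addition interval with one tenfold longer, estimating mean Q and its uncertainty per length from 40 independent trajectories each. We will adopt the shortest interval matching its slower counterpart.

Fast runs will not be treated as lower bounds on Q, even for late-folding proteins, because growth that outstrips outward diffusion appears to pack residues together and create contacts. Higher Q in faster runs will prompt slower growth. Since this mechanism remains tentative, we will also compare tunnel occupancy at equal chain lengths.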